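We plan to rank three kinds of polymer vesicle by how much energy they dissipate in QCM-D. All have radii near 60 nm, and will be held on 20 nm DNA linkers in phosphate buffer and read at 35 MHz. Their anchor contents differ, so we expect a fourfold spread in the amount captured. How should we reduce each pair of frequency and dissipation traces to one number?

Since you will capture unequal amounts, your number has to remove the effect of amount. The tempting way is to divide one signal by the other, but that leaves a trend behind unless the two are proportional. Plant biologists meet a similar pattern with hormone sensors: at the centre of the shoot tip, their fluorescence ratio dips, for unknown reasons, even in a version that cannot respond to hormone. A ratio's baseline has to be established.

Yours probably slopes. For tethered lipid vesicles, |Δf| follows coverage while ΔD follows roughly coverage^0.85. If polymer vesicles do likewise, your best binder will look about 20% less dissipative by ΔD/|Δf| than an otherwise identical poorest binder. That ratio would have no reachable zero-coverage limit, so leave linear extrapolation to people with directly adsorbed particles.

Zero both channels just before binding, and plot log ΔD against log |Δf| wherever both clearly exceed noise. If the lines share a slope, which I suspect will be near 0.85, fix it as β and rank by a in ΔD = a|Δf|^β. If the slopes differ, rank by ΔD at one common |Δf|.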